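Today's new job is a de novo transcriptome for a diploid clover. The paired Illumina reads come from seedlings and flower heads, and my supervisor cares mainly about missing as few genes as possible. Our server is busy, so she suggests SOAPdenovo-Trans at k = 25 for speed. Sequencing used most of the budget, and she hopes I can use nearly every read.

Saving reads could lose us genes. Minimal trimming helps Trinity and Trans-ABySS a little, yet it can cut BUSCO gene recovery roughly in half with her suggested setup. I will therefore run Rcorrector, then Trimmomatic with adapter clipping, SLIDINGWINDOW:4:15 and MINLEN:30, and warn her that sacrificing close to a quarter of the reads is acceptable. With input that clean, SOAPdenovo-Trans may reach or pass Trinity's completeness at k = 21 or across several k-mers. I'll score both options against a Trinity assembly of our clover before committing.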